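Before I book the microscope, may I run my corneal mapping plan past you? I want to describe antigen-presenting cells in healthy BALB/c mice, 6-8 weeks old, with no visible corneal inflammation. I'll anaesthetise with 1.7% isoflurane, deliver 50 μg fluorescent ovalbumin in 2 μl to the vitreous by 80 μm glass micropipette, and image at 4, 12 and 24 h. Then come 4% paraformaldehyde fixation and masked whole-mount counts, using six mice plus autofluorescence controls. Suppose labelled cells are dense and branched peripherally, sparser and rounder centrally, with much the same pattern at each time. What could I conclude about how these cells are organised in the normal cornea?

Your signal will come from cells that ovalbumin reaches and that take it up, so I would first ask whether you could get this picture without resident antigen-presenting cells. The injection is one possible source. Two microlitres is substantial for a mouse vitreous of roughly 5 μl, and a pressure spike or puncture could recruit cells from the limbus, giving a peripheral excess. However, a fine pipette entering behind the limbus spares the cornea. To create your pattern, recruits would have to be numerous, branched and in place by 4 h, then barely change. Early recruits are mainly rounded neutrophils, and an infiltrate should build and move inward over 12 to 24 h. Your stable pattern fits residents much better.

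The other question is how faithfully uptake identifies the cells you want. Keratocytes can take up some protein, but on their own they would give a fairly regular network across the stroma, including the centre, unlike the sparse, rounded cells you describe. Macrophages and dendritic cells concentrate ovalbumin much more avidly. Poorer tracer access could hide central cells or their fine processes, but a diffusion delay should ease between 4 and 24 h. Your gradient also agrees with the established distribution of corneal myeloid cells. Some undercounting, particularly in the epithelium, is likelier than a false gradient.

You could reasonably conclude that the normal BALB/c cornea contains resident antigen-capturing cells, consistent with macrophages and dendritic cells, that are dense and branched peripherally and sparser and rounder centrally. Report the counts as ovalbumin-positive cells, since uptake and shape alone do not establish lineage, maturity or the ability to present antigen. Staining the whole-mounts, including your uninjected controls, for CD45 and MHC class II would sharpen their identity. I would go ahead and book the microscope.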